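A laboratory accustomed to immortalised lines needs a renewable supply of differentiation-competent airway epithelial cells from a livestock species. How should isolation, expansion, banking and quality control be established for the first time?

Build the supply around a large, early-passage frozen bank from at least three animals, thawing a vial for each experiment. Unlike immortalised lines, primary basal cells lose differentiation capacity while still growing well, so continuous passage is unreliable.

Collect trachea or bronchi from healthy, freshly killed animals, avoiding scalded carcasses, and transport on ice. Wash, digest overnight at 4°C in about 1 mg/mL pronase, add serum and scrape off the epithelium. Preplate on plastic for one to two hours to remove fibroblasts, then seed unattached cells on collagen. Include penicillin, streptomycin, gentamicin and amphotericin B initially, and quarantine the cultures from existing lines.

Expand in F medium with 5 to 10 µM Y-27632 on irradiated 3T3-J2 feeders, at 37°C and 5% CO2, ideally with 2 to 5% oxygen. Serum-free airway medium with Y-27632 and 1 µM each of A83-01 and DMH-1 costs more but is preferable when mouse cells would interfere. Split at 70 to 80% confluence, reseed at about 5,000 cells/cm² and record population doublings.

Generally avoid prolonged growth in serum without feeders. Pig bronchial cells can be grown that way with Y-27632, but expand them at 2% oxygen, since long expansion at ambient oxygen gives healthy-looking cells that tend to detach after airlift. Differentiate these at ambient oxygen with Y-27632 retained, piloting each donor because late passages vary.

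Freeze a master bank at P1 and a working bank at P2 or P3, keeping donors separate. Use 0.5 to 1 million cells per vial in 10% DMSO, cool at 1°C per minute and store in vapour-phase nitrogen.

Test each bank for viability, sterility, mycoplasma, relevant viruses, and p63 and KRT5 expression, but release it on function. Seed collagen-coated 0.4 µm inserts at about 200,000 cells/cm², airlift at confluence and feed with differentiation medium, normally without the inhibitors, for three to four weeks. Require beating cilia, mucous cells and stable electrical resistance, typically several hundred Ω·cm².

Work within about five passages until later ones pass this test. Keep early vials as controls for new medium lots, and isolate again well before stocks run low, since qualifying a donor takes about two months.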